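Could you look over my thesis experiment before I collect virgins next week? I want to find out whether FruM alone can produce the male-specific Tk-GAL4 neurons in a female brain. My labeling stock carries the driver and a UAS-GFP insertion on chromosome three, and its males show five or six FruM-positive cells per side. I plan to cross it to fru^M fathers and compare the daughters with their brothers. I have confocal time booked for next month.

Recombine your GFP insertion with the fru^4-40 deficiency first, even if imaging must wait. Then cross to fru^M and test sufficiency in fru^M/fru^4-40 daughters, which should reach the male count. Your planned fru^M/+ daughters also have one FruM-producing copy, yet specify the cluster only partly, so you would underestimate FruM. Score them separately.

Add females without fru^M and males that are +/+, +/fru^4-40 and fru^M/fru^4-40. Compare hemibrain counts by ANOVA and Tukey's test. If you need cleaner labeling, choose Otd-nls:FLPo, because fru^FLP weakens the gene you are testing.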